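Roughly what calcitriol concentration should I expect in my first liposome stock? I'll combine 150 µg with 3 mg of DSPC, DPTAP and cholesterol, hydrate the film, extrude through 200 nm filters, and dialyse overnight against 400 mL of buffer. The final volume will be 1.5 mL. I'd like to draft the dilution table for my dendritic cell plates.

Dividing mass by volume gives only an upper limit, because your procedure selects for drug that the particles actually carry. Being fat-soluble doesn't ensure a place in every membrane, and molecules that find none can be left on a filter or lost to the bath.

Your bilayer is built on saturated chains, which probably sit too snugly to make room for calcitriol. A table based on the theoretical 240 µM would overstate every dose, making the drug seem far weaker than it is.

Expect about 5 µM. Retention in DSPC–cholesterol liposomes is only around 2%, with positive or negative charge. If you can use unsaturated DOPC instead, it rises to around 60%, giving about 145 µM in vesicles of similar size and zeta potential. I would make that swap. If you must keep DSPC, plan on doses no higher than about 1 µM and on large differences between batches. Either way, fill in the table only after measuring the dialysed stock by reversed-phase chromatography.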